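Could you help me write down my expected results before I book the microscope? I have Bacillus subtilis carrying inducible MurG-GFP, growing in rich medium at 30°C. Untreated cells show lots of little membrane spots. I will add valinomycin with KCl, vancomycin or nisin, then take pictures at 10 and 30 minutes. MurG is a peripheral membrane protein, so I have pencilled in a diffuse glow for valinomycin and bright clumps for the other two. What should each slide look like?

Change the valinomycin prediction to large membrane foci alongside surviving small ones. MurG apparently binds without the membrane potential and follows fluid membrane domains, which depolarization clusters instead of dissolving.

All three drugs should therefore give large foci, so score the remaining signal. Small foci persist with valinomycin, although they dwindle with time. They vanish with vancomycin, and nisin also sends MurG into the cytosol. Record large foci, small foci and cytosolic fluorescence separately at both times. These patterns rest on one drug per class, so confirm them in your strain.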